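A metabolomics researcher would naturally assume that capping cysteine with N-ethylmaleimide preserves its free concentration. But the reagent also draws cysteine out of a reversible complex with pyruvate, so the reading includes bound cysteine and can hide a real shortage.

Likewise, a cell weighed in liquid can gain mass faster on entering mitosis, which looks like extra biosynthesis. Yet the excess can come from swelling, probably through ion uptake. Both measurements credit one contributor with a shared total.

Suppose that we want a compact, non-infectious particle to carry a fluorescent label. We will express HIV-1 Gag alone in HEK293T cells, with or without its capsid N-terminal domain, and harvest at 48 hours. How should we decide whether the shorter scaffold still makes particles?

The obvious readout, Gag pelleted from filtered medium through sucrose, is another total. Whatever else registers in a total inflates the component being sought.

| Reading | Target | Also counted |
|---|---|---|
| Capped cysteine | Free cysteine | Bound cysteine |
| Mass gain | Biosynthesis | Swelling |
| Pelleted Gag | Particles | Probably Gag on shed membrane |

We could therefore adopt a scaffold that builds nothing. This deletion can give a Coomassie-visible band without recognizable particles, although nobody knows how common such false positives are.

Before calling the domain dispensable, examine producer cells by thin-section electron microscopy. Fix them at harvest, in independent transfections, alongside full-length Gag and empty vector. Accept the scaffold if it gives spherical buds and free particles, using the roughly 100 nm full-length shells as a reference. If you find only broad, dense membrane patches despite a band, image the pellet too.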